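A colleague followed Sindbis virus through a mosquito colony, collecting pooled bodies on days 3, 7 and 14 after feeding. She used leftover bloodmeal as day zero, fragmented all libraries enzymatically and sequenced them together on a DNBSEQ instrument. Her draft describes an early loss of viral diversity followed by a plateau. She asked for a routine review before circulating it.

A curve like this can arise when the day-zero RNA is damaged. Blood may oxidize guanine, which then pairs with adenine during reverse transcription and produces rare, false G>U calls. Any sequencer will faithfully read the resulting cDNA, and avoiding acoustic shearing does not undo earlier damage. Input diversity can be inflated severalfold, so the early loss needs checking.

The author should call variants at matched depth and tabulate all twelve substitution types in genome orientation, keeping G>U apart from C>A. Each X>Y rate is the number of Y bases at consensus X sites divided by total depth there. She should then compare every bloodmeal batch with the bodies.

If the spectra match, her curve stands. If scattered G>U calls are enriched only at day zero, she should substitute an unaffected meal from the same stock, or the stock itself. Failing that, she should exclude G>U in the affected frequency range at every time point and see whether the drop survives. Oxidation remains an inferred cause, so her own spectra should decide.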